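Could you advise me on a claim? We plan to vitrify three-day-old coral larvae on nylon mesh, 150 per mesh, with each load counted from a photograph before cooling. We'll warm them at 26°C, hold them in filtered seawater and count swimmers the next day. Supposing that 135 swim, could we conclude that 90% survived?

Most people would question the starting number, but your photographs settle that. I'm more interested in the fact that you count objects on either side of a treatment that could break them. Whenever broken pieces can pass for whole individuals, each break adds to the tally and hides a loss elsewhere. Your 135 swimmers might therefore come from far fewer than 135 larvae, making the protocol look better than it is.

Vitrified coral larvae can apparently crack into pieces that look and swim like normal, smaller larvae, so 90% would be only an upper bound. At 24 hours, count just the normally shaped bodies that swim forward. Photograph about 100 of these, chosen without bias, and 100 untreated larvae of the same batch and age, with a stage micrometer. Estimate their volumes and compare the histograms and medians. If they match, report survival. If the swimmers are much smaller, call the figure swimmer yield and give the median volume ratio beside it.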